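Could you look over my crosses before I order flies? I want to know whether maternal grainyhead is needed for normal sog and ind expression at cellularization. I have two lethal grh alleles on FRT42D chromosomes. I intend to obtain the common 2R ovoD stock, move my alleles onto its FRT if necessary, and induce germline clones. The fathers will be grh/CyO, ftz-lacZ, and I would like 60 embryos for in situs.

Keep your alleles on FRT42D and order FRT42D ubi-GFP. The common 2R ovoD chromosome is lethal over grh alleles, so you would get essentially no mothers, whichever FRT you used. The transgene probably disrupts grh, though this is unmapped. You can confirm the lethality by looking for straight-winged adults in an unshocked cross.

1. Cross hsFLP; FRT42D grh/CyO virgins to the GFP males.
2. Give the larvae one to two hours at 37°C on two consecutive days.
3. Mate straight-winged virgin daughters to your males, which must lack GFP.
4. Pick GFP-negative embryos before fixing. Heterozygous germlines put GFP into every egg, so dark embryos come from mutant clones. Unshocked mothers should lay essentially none.

Most eggs will glow, so run a pilot. Plan to screen 60 divided by the product of the dark fraction and the fraction recovered at cellularization.

Be careful with ftz-lacZ, which may go undetected without maternal Grh. Half the clone embryos should show stripes. If far fewer do, validate another marker or report zygotic genotype as unknown.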